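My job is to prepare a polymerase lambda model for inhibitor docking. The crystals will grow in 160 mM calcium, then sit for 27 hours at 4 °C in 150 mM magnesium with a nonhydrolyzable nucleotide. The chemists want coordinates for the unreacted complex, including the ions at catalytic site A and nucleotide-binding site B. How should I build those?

Turnover during so long a soak would be the obvious concern, but this nucleotide can't react.

What I don't know is whether the swap finishes at both positions. Flooding a crystal with a replacement controls what is available, yet each pocket may give up its old occupant to a different extent. If I saw convincing magnesium at B and copied that label to A, I could be hiding calcium from the growth drop. The chemists would then fit compounds to an overly wide coordination shell, believing it to be magnesium's.

In these crystals A can remain about three-quarters calcium even when B is all magnesium. Nobody knows why, and the number is thinly supported. Seeing product in a companion crystal with reactive nucleotide wouldn't clear A either.

So I'll begin A as 0.7 calcium and 0.3 magnesium, total no more than one, with B-factors near the surrounding oxygens', and refine site B separately. I'll restart from other ratios to check convergence, look for calcium's anomalous peak, and hand over the occupancies marked as approximate.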